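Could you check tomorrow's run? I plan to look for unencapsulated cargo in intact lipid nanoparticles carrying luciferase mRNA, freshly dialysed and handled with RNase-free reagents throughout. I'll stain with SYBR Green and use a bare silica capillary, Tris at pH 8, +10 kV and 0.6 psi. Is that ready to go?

Degradation during handling is the usual fear, but your RNase-free workflow addresses it.

What made me pause is that you identify something by arrival time alone. If two detectable species travel at the same speed, they get counted as one. That happens with plasmid-loaded particles: they take up dye, and under your settings free plasmid runs with them. Measuring free DNA calls for suppressed electroosmotic flow and about −10 kV.

Your cargo, however, is mRNA, which separates from plasmid-loaded particles under the conditions you propose and should separate from yours too, as a routine mRNA spike can confirm. Normal polarity is the preferred method for it. Keep the bare silica, apply +10 kV with 0.6 psi, and integrate the free mRNA peak as you ordinarily would. Go ahead.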